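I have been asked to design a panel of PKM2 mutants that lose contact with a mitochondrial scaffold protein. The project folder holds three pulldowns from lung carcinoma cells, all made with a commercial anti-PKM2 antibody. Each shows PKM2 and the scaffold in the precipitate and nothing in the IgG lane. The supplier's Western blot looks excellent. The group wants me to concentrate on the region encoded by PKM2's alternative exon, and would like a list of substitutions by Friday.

Choosing that exon assumes that the scaffold prefers PKM2 to PKM1. What supports that? Only the label on the antibody. The supplier tested denatured protein, whereas our beads met folded protein, and the isoforms share more than half their residues even within the alternative exon. If the antibody also captures PKM1, a PKM1 partner would give exactly these blots, including the empty IgG lane. I could spend months mutating the wrong protein.

The experiment I most need is the same pulldown from cells with no PKM2.

1. I will compare the antibody's target region between the isoforms and obtain a selective PKM1 detection antibody.
2. I will precipitate from wild-type and PKM2-knockout lysates with identical protein amounts, antibody and washes. Wild-type cells alone cannot separate direct PKM1 capture from mixed oligomers, and knockdown would leave some bait behind.
3. I will probe input, IgG and IP lanes for the scaffold, PKM2 and PKM1, using duplicate membranes because the isoforms run together. I need the PKM1 blot even if its input looks blank, since the beads concentrate it.
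4. I will compare PKM1 between the inputs. It can rise when PKM2 is lost, which would exaggerate the normal cross-capture.

If PKM1 and the scaffold vanish from the knockout precipitate but remain in its input, scaffold recovery depends on PKM2, and I have grounds to start mapping. If both persist above IgG, the antibody cross-reacts and I will report the isoform as unresolved, although PKM2 might still be a partner. I would then use another antibody validated by knockout IP, or pull down each tagged isoform at comparable expression. Precipitating the scaffold and blotting for both forms would add a further check.

How often antibodies fail this way is not established, so I have to test ours. The mutant list can wait until I have.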